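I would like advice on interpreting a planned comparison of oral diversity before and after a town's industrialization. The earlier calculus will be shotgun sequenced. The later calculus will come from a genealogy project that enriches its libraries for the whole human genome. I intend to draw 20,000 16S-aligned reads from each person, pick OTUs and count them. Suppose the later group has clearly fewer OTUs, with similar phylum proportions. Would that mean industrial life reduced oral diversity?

An OTU table is built in two stages: reads first align to a 16S database, and then only some of them are assigned to OTUs. In ancient calculus, the whole human genome capture workflow roughly halves the fraction passing the second stage, for unknown reasons. The 16S proportion does not fall, so nothing looks wrong at the first stage.

Your 20,000 aligned reads would therefore give the later group roughly half as many assigned reads, all else being equal. Fewer assigned reads reveal fewer OTUs, so the result would not establish a historical decline. Similar phylum proportions are expected after capture and don't validate a richness comparison.

If the genealogy project can spare uncaptured aliquots, shotgun sequence those and compare the periods directly. If you must rely on the captured data, proceed as follows.

1. Obtain a few calculus libraries that can be sequenced both before and after the same capture workflow. Subsample each pair to equal raw read counts and process them identically.
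2. Count unique apparent 16S reads and unique assigned reads per million sequenced, with duplicates retained in the denominator.
3. If the assignment rate is lower but assigned reads per million hold, unassignable reads are inflating the 16S count. Capture then calls for no additional sequencing.
4. If assigned reads per million fall, usable reads are being lost. Try increasing depth by the ratio of shotgun yield to captured yield, and verify that this adds unique assigned reads.
5. Replace your draw of 20,000 aligned reads with rarefaction to a common number of assigned reads. This is the essential change to your analysis.
6. Compare OTU richness within the pairs at that depth, since agreement among phyla does not guarantee agreement at finer ranks.

Interpret a difference between periods only if it survives equal assigned depth and exceeds what capture does within the pairs. If preparation alone produces a similar gap, base the diversity comparison on shotgun libraries from both periods.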